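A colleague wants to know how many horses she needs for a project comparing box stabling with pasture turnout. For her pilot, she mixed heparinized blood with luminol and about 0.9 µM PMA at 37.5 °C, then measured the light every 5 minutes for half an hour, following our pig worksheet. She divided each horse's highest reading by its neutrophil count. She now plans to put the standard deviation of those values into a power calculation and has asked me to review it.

The pilot needs repeating before it can support a sample size. Half an hour suits pigs, which peak at about 10–15 minutes, but horse blood under these conditions is expected to peak at around 50–60 minutes. Her maxima are probably just her final readings. They would understate the peaks, and their spread would mix differences in speed with differences in strength.

She should start fresh samples within 30 minutes of collection, alongside buffer controls, and read every 5 minutes for at least 90 minutes. Evidence for the equine timing is limited, especially in healthy animals, so she must see each curve turn downward and record longer if a maximum falls among the last readings.

Her neutrophil correction is right and should be applied to every reading. She can then fit a mixed model with a random intercept per horse and autoregressive errors. Using its variance and correlation estimates, she should simulate the smallest housing effect worth detecting, increasing the number of horses until she reaches her target power.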